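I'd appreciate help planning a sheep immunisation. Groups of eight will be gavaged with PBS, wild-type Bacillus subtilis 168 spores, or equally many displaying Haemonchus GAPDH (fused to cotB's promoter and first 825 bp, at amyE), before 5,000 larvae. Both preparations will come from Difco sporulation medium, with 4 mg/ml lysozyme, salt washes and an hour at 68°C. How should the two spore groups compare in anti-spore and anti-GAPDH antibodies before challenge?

If this trial misled you despite clean controls, I would look first at how much antigen reached the sheep, since equal spore counts and anti-spore titres can't show that. Could purification strip it? Lysozyme attacks peptidoglycan, and salt removes loosely bound proteins, whereas your GAPDH is fused to an assembled coat protein. An hour at 68°C may unfold some of it, but antibody induction doesn't require active enzyme, and linear epitopes remain. Rumen passage may also reduce the dose, but erasing the contrast would take extensive loss. Anti-GAPDH staining of finished spores would confirm what you are giving.

The fusion might also disturb the coat enough to change spore survival or immunogenicity. However, insertion at amyE leaves native cotB intact, and those 275 residues are a standard display anchor. CotB is not a major organiser of coat assembly, so a substantial defect is unlikely.

Before challenge, I would expect similar anti-spore antibody levels in both spore groups, above PBS. Anti-GAPDH antibodies should be higher in the recombinant group, though possibly modest after oral dosing, with wild-type recipients staying near the PBS background.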